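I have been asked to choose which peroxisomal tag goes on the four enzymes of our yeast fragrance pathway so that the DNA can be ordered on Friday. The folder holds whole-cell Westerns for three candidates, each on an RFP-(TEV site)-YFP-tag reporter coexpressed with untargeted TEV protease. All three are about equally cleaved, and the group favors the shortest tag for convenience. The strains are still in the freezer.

My choice depends on import speed, and these bands could conceal a tenfold gap in import before cleavage. TEV probably accompanies its substrate into peroxisomes and cuts there, although that is unproven. I need to know where the RFP went: early cutting leaves it cytosolic, while late cutting leaves it peroxisomal.

I will image the strains confocally at matched expression, locate peroxisomes by YFP, and measure B, background-corrected peroxisomal over cytosolic mean RFP. With peroxisomal volume fraction v near 0.0085, the highest f = Bv/(Bv + 1 − v) decides my order.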